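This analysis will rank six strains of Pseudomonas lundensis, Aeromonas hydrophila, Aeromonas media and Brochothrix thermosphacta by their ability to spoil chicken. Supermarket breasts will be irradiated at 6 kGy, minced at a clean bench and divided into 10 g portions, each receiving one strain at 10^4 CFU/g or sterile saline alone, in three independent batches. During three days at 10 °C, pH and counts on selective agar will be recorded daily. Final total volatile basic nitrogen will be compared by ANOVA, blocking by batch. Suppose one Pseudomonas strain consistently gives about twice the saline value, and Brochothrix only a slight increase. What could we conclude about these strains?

Irradiation at 6 kGy does not guarantee sterility, so surviving chicken microbes could contribute some volatile nitrogen. However, that dose typically reduces the usual spoilage bacteria by many orders of magnitude, leaving few, often injured, survivors to compete with 10^4 CFU/g for just three days. They would also be present in the saline portions from the same batch. To explain a doubling, they would have to flourish specifically alongside one strain in all three batches, which is unlikely, especially if your counts show that strain growing well.

The meaning of the endpoint matters more for Brochothrix. Volatile basic nitrogen mainly reflects ammonia and amines, which Pseudomonas releases as it consumes amino acids. Brochothrix spoils meat largely through carbohydrate metabolism, producing acetoin, diacetyl and acids. A slight increase is therefore expected and could coexist with noticeable off-odours. This limits the scope of the ranking without undermining the measured difference.

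Provided the blocked comparison supports it, you could conclude that this Pseudomonas strain causes substantial nitrogenous spoilage and ranks above the Brochothrix strain on that measure, in irradiated minced chicken after three days at 10 °C. The daily counts will help show whether this reflects faster growth or greater activity at similar cell densities. Report it as a strain-level ranking by volatile basic nitrogen. Calling Brochothrix a weak spoiler overall would require odour or volatile-compound data.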